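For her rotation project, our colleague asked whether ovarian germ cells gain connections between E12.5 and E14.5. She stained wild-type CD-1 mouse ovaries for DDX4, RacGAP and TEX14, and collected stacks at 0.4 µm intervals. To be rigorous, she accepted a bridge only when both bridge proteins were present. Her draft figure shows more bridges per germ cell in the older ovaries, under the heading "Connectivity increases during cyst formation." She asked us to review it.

The heading does not yet follow from the count. TEX14-positive bridges are a subset of RacGAP-positive ones, so demanding both amounts to counting TEX14. That protein arrives gradually, reaching about half of bridges by E12.5 and about nine-tenths by E14.5. Her rule therefore removes far more bridges from the younger ovaries and could produce an almost twofold rise with connectivity unchanged.

Fortunately, she can reuse her images. Their spacing meets the limit of 0.5 µm needed for structures about 1 µm across. We recommend the following reanalysis.

She should first switch off TEX14 and mark every RacGAP ring or side-on bar between two DDX4-positive cells. Her concern about false positives is reasonable, since RacGAP also labels ordinary midbodies and remnants. The remedy is to verify each position in three dimensions, ideally with a membrane marker in future preparations.

With that list fixed, she should restore TEX14 and grade each bridge as absent, partial or complete. Partial counts as positive, because early TEX14 appears as patches on the ring's inner layer, whereas by E14.5 it typically forms a full outer ring. If many TEX14 bridges lack RacGAP, the staining needs attention.

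Each ovary then supplies three counts from one volume: all bridges (B), TEX14-positive bridges (T) and germ cells (N). She should plot B/N for abundance, 2B/N for connections per cell and T/B for maturation. Her present graph shows the product of B/N and T/B, and cannot tell which changed.

The expected labeling fractions have a narrow evidence base, so her own T/B values should guide the interpretation. If only T/B climbs, the heading should say that bridges mature. A claim of increased connectivity needs a rise in B/N. Either way, the legend should acknowledge that staining cannot show whether every RacGAP-only ring is open or lasting.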